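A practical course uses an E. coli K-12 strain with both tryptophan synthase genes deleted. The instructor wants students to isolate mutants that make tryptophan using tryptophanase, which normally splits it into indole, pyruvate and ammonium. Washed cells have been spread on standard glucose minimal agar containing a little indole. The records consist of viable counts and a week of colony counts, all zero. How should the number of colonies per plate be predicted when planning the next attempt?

A colony is counted only if a mutant both exists and grows enough to be seen.

With N cells and mutant frequency f, a plate receives Nf mutants. Each needs roughly twenty doublings to become visible. In time t, its growth rate must therefore satisfy μt ≥ 20 ln 2, or about 14.

Approximate that rate by μ = μmax × S/(K + S), where S is the limiting substrate concentration and K gives half-maximal growth. A degradative enzyme pushed backwards may have K well above what standard agar supplies. The waiting time is then nearly proportional to 1/S, so a colony needing a month might need about a week with fivefold more substrate. Increasing N does not shorten that wait.

It follows that S should be varied first. Raise ammonium and pyruvate, separately and together, from the current recipe to the wild type's tolerance limit. Keep indole low because it is toxic. Spread about 10⁷ washed cells per plate and watch for at least eight days.

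This model assumes substrate is limiting. Check that by measuring reconstructed mutants' growth across the series, and confirm the route by selecting again without tryptophanase.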